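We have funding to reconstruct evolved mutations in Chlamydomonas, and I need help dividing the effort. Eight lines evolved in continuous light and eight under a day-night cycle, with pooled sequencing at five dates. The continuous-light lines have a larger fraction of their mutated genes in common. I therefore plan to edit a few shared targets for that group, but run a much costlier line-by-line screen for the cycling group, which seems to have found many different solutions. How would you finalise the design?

The expensive screen is justified only if the cycling lines differ in their lasting changes, so establish that before ordering reagents. Lists pooled over dates include mutations that were seen once and never again. When private to a line, these lower the Jaccard index, J = genes shared / genes in either line. As pure arithmetic, two lines sharing four of their eight lasting genes score 4/12. Give each six private passing hits and they score 4/24, with the same lasting changes.

Start from the variant table and exclude ancestral, synonymous and low-frequency entries. Record how many of the five dates each mutation appears on in each line. Only afterwards map mutations to genes, so that separate brief hits cannot pose as one enduring change. Make an inclusive gene list and another restricted to mutations seen on at least two dates, without demanding fixation. Raising your frequency threshold would still admit brief spikes, and adjusting for random overlap would barely move scores in so large a genome.

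Next, count how many genes each line loses, and see whether losses follow lighting, read depth or library batch. Under both definitions, calculate the difference between regimes in average within-regime J. Obtain P values by permuting the sixteen line labels, since each line contributes to several pairs. Report both analyses with their effect sizes.

Let the restricted lists guide the budget. If cycling lines lose more genes and the gap largely disappears, their apparent variety probably came from transients, and starting with shared persistent targets in both groups is reasonable. If the gap remains, transients cannot fully explain it, and the broader screen has better support.

Before committing, add back high-frequency mutations new on the fifth date and see whether the decision changes. Five samples can miss real adaptation, and hitchhikers and mapping errors can persist, so confirm your targets and measure the fitness of the edited strains.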